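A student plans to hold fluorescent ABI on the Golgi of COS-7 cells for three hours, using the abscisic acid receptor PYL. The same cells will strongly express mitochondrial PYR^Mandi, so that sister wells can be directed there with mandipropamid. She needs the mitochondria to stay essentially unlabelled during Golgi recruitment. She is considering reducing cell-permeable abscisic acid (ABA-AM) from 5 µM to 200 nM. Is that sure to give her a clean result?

The three-hour exposure and strong expression stand out, because both may shift the usable dose.

**What goes wrong if she stays at 5 µM?**

ABA-AM at that concentration weakly induces ABI binding to PYR^Mandi. Some ABI would go to mitochondria even though she added no mandipropamid.

**Is 200 nM certain to solve it?**

No. In COS-7 cells it recruits ABI to PYL within ten minutes and keeps off-target binding below a tenth of complete binding, so it is a sensible first attempt. Weak cross-activation remains, however, and the cost in intended binding is uncertain. Her conditions need their own check.

**What should she do?**

She should express each anchored receptor separately with ABI, at her planned levels, and compare vehicle, ABA-AM and mandipropamid over all three hours. If ABA-AM labels mitochondria, she should try less while watching that Golgi recruitment stays sufficient. She should then confirm the dose with both receptors together. If none meets both needs, she should switch the Golgi arm to the gibberellin system and give up the shared partner.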